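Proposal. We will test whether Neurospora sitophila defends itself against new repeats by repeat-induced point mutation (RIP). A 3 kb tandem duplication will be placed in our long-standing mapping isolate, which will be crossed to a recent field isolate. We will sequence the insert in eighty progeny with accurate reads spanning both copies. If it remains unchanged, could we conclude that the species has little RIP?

Review. Misaligned reads are the obvious hazard with repeats, but reads spanning both copies dispose of that. My concern is that one old stock speaks for a species in a function never verified in it.

Such stocks can harbour oddities that their everyday use never exposes. A wheat line supposedly missing a chromosome end can retain an invisible fragment of it, and so misplace markers however often the assay is repeated. Your eighty progeny likewise all report on one carrier, whose individual defect could be published as a species-wide absence.

I can only suspect this in your isolate, but there is a close precedent. The N. crassa mapping strain Mauriceville (FGSC2225) is largely RIP-deficient, probably through mutant rid. It gains about 5 mutations per cycle against the usual 135 or so, and a proficient mate does not rescue it. Please sequence rid in several isolates and score native repeats in pilot crosses, parent by parent. Put the duplication in a demonstrably proficient background if you find one, and report deficient isolates separately.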